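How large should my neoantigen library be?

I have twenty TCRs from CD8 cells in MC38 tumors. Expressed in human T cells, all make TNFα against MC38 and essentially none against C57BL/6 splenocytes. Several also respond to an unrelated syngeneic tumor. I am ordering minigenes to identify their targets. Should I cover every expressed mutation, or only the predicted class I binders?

A tumor-positive, spleen-negative TNFα pattern can arise in two ways. The antigen may be absent from splenocytes, or it may be a normal self-peptide that stimulates too weakly there to elicit much cytokine. A mutation library of either size could miss the second kind of target entirely. Those receptors can still cause clear degranulation, so measure CD107a before ordering.

1. Make sure each TCR is accompanied by mouse CD8α and CD8β.
2. Run your twenty and several irrelevant TCRs against medium, MC38, and dye-labeled splenocytes, both fresh and cultured.
3. Dilute a known peptide across splenocytes with its matching TCR to see how faint a stimulus each marker detects.
4. Start the cocultures with fluorescent anti-human CD107a already present, since the protein surfaces only briefly. An hour later, add brefeldin A and monensin.
5. Stop at five hours and stain viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Keep live, dye-negative human events with both receptor and coreceptor.
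6. Separately for each marker, subtract whichever is higher, the TCR's medium value or the irrelevant-TCR value on those targets. A splenocyte response repeatedly exceeding three negative-control standard deviations is self-reactive, even if only CD107a shows it. Leave your TNFα fold-change cutoff out of this.
7. Check borderline responses using class I blocking or knockout.

Then divide the project. For spleen-reactive receptors, search unmutated peptides shared by spleen and tumor. Receptors negative for both markers, with valid controls, are provisionally tumor-specific and justify a mutation library, as broad as you can afford because binding predictions are imperfect. Your cross-tumor responders may see a retroviral product or an ordinary self-protein, so that result cannot classify them.

I cannot predict how many will change category, since the evidence involves only a few similar receptors. Even double negatives might recognize a self-antigen from another tissue.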